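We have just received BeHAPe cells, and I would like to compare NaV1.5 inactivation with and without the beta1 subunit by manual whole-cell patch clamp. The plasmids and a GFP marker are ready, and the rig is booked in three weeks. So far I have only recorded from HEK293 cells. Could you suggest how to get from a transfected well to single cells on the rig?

Start conditioning medium now, because fresh medium and trituration make BeHAPe cells bleb, which can prevent gigaohm seals. Grow them to confluence in IMDM with 10% serum, leave them another week, then filter the medium at 0.22 µm and refrigerate it.

The day before recording, lift the transfected cells with Versene. Wash and resuspend them in conditioned medium, pass them immediately through 10 µm nylon mesh, and barely pipette. Plate sparsely in that medium across several dishes. Next morning, use one dish at a time, finishing within about 30 minutes of adding bath solution.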